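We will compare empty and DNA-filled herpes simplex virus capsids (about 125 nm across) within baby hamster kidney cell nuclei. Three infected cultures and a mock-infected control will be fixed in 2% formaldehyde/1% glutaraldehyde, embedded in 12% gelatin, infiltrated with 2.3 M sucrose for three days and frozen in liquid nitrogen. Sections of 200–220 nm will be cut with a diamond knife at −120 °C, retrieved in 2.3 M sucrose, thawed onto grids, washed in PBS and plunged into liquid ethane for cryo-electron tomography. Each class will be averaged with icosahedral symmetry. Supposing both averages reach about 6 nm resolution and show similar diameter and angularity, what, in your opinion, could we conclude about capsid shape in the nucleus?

My first thought is the knife. Cryosectioning can shorten a section along the cutting direction by tens of percent, and a 20% squeeze would take 25 nm off a capsid. If that persisted, it could swamp a difference in angularity, and icosahedral averaging would disguise the damage by returning a regular, blurred shell.

But would it persist? Compression stays locked in when sections remain frozen all the way to the microscope. These are fixed, picked up on sucrose and thawed, which lets them spread and largely recover their dimensions. A crosslinked, resilient capsid shell should recover too, and it is washed in liquid buffer before being vitrified again. I would expect little residual flattening. Reaching 6 nm also fits poorly with severe distortion in randomly oriented particles. It is easy to confirm by comparing individual capsid diameters along and across the cutting direction.

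I also wonder about capsids cut open at the surfaces. With a 125 nm particle in a roughly 210 nm section, only about 40% of those centred within the section will be whole, and an opened capsid could lose DNA and look empty. However, tomograms show which shells are complete, so choosing those costs particle numbers without spoiling the comparison.

I would conclude that empty and DNA-filled nuclear capsids have essentially the same overall size and angular icosahedral shape, and that this reasonably reflects their form in the nucleus. Retained DNA is therefore not needed to maintain the angular shell, and filling is not associated with a large expansion. That conclusion applies to fixed material at about 6 nm, leaving room for small local rearrangements and for asymmetric features, such as the portal, that the imposed symmetry averages away.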